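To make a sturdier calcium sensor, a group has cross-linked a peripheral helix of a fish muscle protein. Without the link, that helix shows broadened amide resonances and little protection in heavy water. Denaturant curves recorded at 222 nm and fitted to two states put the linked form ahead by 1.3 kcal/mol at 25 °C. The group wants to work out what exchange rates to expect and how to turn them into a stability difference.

Begin with what produces each signal. Suppose, as a limiting case, that the helix and core open independently, with equilibrium constants Kh and Kc. The closed, helix-open, core-open and fully open states then have weights 1, Kh, Kc and KhKc.

Ellipticity adds up helical structure wherever it occurs. With amplitudes a and b, the signal is

S = a/(1 + Kh) + b/(1 + Kc).

Denaturant raises both constants, and overlapping transitions look like one. Lowering Kh alone shifts this curve, which a two-state fit reads as a global gain.

A core amide, however, exchanges only when the core is open. When reclosing is much faster than chemical exchange (EX2),

k_observed/k_intrinsic = (Kc + KhKc)/[(1 + Kh)(1 + Kc)] = Kc/(1 + Kc).

Kh cancels, so anchoring the helix can move the titration without slowing the core. Defining PF = k_intrinsic/k_observed gives PF ≈ 1/Kc, and hence ΔΔG = RT ln(PF_variant/PF_parent). Real segments are partly coupled, so some slowing may remain. The procedure follows from this.

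1. Locate the modification. Broad lines and weak protection place this one in a labile segment.
2. Treat exp(1.3/0.592), about ninefold, as a likely ceiling, and plan for a core ratio near one.
3. Record two-dimensional spectra of both forms on one schedule, densely from a quarter of the parent's half-life to three half-lives. Aim for 5% precision, and add a few late points.
4. Catch fast amides near the link with early one-dimensional spectra. They depend on Kh and may change more.
5. Calculate global ΔΔG from the most protected core amides, reporting other sites separately.
6. Match conditions between methods and check for self-association. A co-solvent can weaken dimers but may hide local differences.

This explanation is plausible but unproven, and it supplies no general correction factor. If the methods disagree, test it by looking for sharper amide lines, more helical chemical shifts and slower proteolysis.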